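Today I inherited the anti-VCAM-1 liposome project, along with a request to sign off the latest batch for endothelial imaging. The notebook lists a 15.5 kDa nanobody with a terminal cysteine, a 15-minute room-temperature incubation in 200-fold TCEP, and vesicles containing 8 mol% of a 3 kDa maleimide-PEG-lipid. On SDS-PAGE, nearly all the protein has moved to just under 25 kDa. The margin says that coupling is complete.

Complete coupling does not tell me how many anchors each protein has. I get (24.5 − 15.5) / 3 = 3, so TCEP probably opened the buried disulfide too. That is only a gel inference, but I can test it. I will cut reduction to 5 minutes, or do the 15 on ice, desalt promptly, and use 4 mol% maleimide-lipid with 4 mol% methoxy-PEG-lipid. Comparing old and new batches before dialysis, I want the heavy band replaced by one near 18.5 kDa, with free protein still scarce. My signature can wait until then.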